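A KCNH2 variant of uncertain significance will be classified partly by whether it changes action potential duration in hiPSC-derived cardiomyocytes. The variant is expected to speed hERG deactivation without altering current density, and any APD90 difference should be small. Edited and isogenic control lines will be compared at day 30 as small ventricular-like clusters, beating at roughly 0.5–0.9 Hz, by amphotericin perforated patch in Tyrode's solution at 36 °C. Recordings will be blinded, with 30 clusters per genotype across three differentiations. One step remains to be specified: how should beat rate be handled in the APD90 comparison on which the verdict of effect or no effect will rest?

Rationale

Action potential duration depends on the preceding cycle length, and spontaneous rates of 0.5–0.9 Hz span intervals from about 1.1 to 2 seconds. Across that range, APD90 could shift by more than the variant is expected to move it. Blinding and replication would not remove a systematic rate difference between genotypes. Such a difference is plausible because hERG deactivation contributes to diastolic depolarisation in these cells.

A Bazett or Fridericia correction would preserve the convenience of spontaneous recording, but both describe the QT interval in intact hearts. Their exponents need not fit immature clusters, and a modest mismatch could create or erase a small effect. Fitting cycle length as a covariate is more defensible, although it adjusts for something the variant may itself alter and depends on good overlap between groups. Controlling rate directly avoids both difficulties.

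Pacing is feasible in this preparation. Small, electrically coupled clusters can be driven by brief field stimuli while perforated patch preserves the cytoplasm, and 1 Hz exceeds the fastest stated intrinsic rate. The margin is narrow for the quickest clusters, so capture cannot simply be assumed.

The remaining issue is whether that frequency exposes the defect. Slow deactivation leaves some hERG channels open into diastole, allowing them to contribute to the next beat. Their current also helps set the voltage from which that beat takes off, so any stimulus delivered ahead of the natural upstroke may cut short a difference between genotypes. How much APD90 depends on this is beyond prediction and is known only from other people's recordings of a small number of lines. Some differences survive pacing, while others show up only in spontaneous beats. Rates of 2 Hz and above add a risk of selectively losing long-APD clusters. A paced comparison alone could thus wrongly clear the variant.

Spontaneous APD90, recorded first and without holding current, will accordingly be a primary endpoint alongside APD90 at 1 Hz, adjusted for two tests. A spontaneous difference will count as an effect provided slower beating does not explain it, judged where necessary at overlapping cycle lengths. Voltage just before the upstroke will be measured in both modes, since a genotype difference that disappears with stimulation would point to masking.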